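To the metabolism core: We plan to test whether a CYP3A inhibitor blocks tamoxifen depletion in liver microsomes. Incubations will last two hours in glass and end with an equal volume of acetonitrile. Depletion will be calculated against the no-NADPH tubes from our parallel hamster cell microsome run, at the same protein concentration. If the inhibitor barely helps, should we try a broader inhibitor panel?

From the core: Your endpoint treats disappearance as conversion, with a correction taken from different material. Any exit that the correction misses then looks like chemistry. Wastewater testers meet this when polymer carbon leaves solution without being consumed, probably by sticking to sludge or glass, and is recorded as biodegradation.

In your tubes, extra non-metabolic loss from liver would look like metabolism that resists inhibition. You could wrongly dismiss CYP3A and then exhaust the panel.

Tamoxifen's background loss can be tens of percentage points greater with liver than with hamster cell microsomes. We don't know why, and neither glass nor your quench guarantees recovery. All the apparent turnover could be spurious, so please attach no interim percentage to it. First run liver with and without NADPH, both with and without inhibitor. If the NADPH-dependent difference is within scatter, send us early samples, and we will judge inhibition from metabolite formation.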